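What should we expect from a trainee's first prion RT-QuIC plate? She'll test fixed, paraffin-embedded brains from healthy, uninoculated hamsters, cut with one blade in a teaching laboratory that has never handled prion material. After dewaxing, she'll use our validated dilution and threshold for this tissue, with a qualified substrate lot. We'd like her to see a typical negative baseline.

Unstable substrate would be the common worry, but your lot is already qualified.

One tool passing through successive specimens catches my eye, because an amplifying assay can detect traces left from an earlier one. In diagnostic work, a blade can carry prions from a positive block into a negative, causing false reactions that recur on retesting. Hence the practice of defacing and sampling with separate new blades.

Transfer needs a source, though, and neither these animals nor that microtome provides one. With the dilution already validated, expect negative calls and essentially flat traces, allowing for an occasional random well. She can cut the set with one blade and score the plate by your normal rule.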